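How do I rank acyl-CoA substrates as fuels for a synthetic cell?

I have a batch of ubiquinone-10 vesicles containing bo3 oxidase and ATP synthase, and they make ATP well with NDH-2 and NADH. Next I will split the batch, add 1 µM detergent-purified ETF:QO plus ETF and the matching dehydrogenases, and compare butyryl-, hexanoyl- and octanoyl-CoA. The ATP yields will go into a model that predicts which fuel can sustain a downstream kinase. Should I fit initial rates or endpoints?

Best answer: Use initial rates, but rebuild the vesicles first. ETF:QO added to finished vesicles transfers electrons yet can impair ATP synthesis from about 0.5 µM, probably through proton leak, so your model could underrate every fuel. NDH-2 working that way is no guarantee.

Treat 4 mg of liposomes with 0.5% cholate, add 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO, and only then desalt and pellet. Tolerance may vary between preparations, so confirm that NADH-driven output matches vesicles lacking ETF:QO. Then rank the fuels by gramicidin-sensitive ATP.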